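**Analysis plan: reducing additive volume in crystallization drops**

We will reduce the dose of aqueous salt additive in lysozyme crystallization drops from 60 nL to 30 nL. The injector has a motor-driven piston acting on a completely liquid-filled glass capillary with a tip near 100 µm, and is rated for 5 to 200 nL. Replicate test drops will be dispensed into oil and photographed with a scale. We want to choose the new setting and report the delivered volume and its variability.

The usual approach is to turn down the control that appears to set the dose. Its flaw appears with pulsed diaphragm air pumps, where lower pressure needs longer pulses for stable ejection and roughly doubles the smallest repeatable drop of watery liquid. Our injector has no such trade-off. Its piston displaces liquid directly, so volume equals piston area multiplied by travel, and 30 nL lies well within its rated range.

We will therefore halve the stroke used for 60 nL. After filling the capillary and checking that it is free of bubbles, we will dispense replicate drops at both strokes. For each round, unbroken drop, we will calculate volume from diameter as V = πd³/6. A 30 nL drop should measure about 386 µm across. Broken or distorted drops will be counted and reported separately, since the formula does not apply to them.

For each stroke, we will report the mean volume, the standard deviation and the difference from the nominal dose. No search over pressure and pulse duration is needed. We will prepare the crystallization drops with the halved stroke and record its measured mean as the dose.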